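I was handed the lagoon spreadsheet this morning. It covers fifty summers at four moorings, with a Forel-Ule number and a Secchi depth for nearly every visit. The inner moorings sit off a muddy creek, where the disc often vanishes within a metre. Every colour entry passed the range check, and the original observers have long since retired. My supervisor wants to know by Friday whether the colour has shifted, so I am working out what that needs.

Passing the range check tells me little. The scale joins two sets, Forel (1-11) and Ule (12-21), and if early observers carried only the first, I would find false browning. I'll count each summer's readings of 12 or more at Secchi depths within roughly 2 m. My expected count is that summer's turbid samples times the share reaching 12 in full-scale summers. Where I expect many and find almost none, I'll drop the whole period, documented or not. My trend will start where Ule classes appear consistently, and I'll report what excluding changed.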